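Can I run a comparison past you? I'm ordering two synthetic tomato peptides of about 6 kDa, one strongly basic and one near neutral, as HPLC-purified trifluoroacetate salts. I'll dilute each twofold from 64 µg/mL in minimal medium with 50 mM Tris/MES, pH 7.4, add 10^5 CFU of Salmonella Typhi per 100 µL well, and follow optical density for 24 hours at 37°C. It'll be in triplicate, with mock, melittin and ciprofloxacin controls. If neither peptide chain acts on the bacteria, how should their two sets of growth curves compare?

My main question is whether the counterion could separate the curves, since the basic peptide will carry more trifluoroacetate. At 64 µg/mL, a 6 kDa peptide is about 11 µM. Allowing roughly 10 to 15 counterions per chain gives about 0.1 to 0.2 mM trifluoroacetate in the top well, and less for the near-neutral peptide. I would expect bacterial inhibition to need many millimolar or more, far above this. Trifluoroacetate is also essentially fully ionized at pH 7.4, so it will not cross membranes and acidify the cytoplasm as acetate can.

Could residual free acid lower the medium's pH instead? Even a few tenths of a millimolar would barely shift 50 mM Tris/MES, so I can dismiss that too.

If neither chain acts on the bacteria, I expect the two sets of curves to overlap each other and the mock at every dilution, with similar lag, growth rate and final density. Ciprofloxacin and melittin should suppress growth at their effective concentrations. The trifluoroacetate salts are suitable as ordered, and I see no need for salt exchange.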